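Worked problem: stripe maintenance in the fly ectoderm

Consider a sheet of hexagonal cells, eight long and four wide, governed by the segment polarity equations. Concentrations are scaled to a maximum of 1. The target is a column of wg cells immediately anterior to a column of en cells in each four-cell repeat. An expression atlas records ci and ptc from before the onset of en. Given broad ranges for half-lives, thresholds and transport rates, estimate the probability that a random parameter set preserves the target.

The customary setup seeds the two stripes on an empty field, which wrongly deprives the cells of regulators they already possess. WG then spreads while the repressor CN is still accumulating, and misplaced en can become permanent. The estimate may fall roughly sixfold, though that size rests on a single model and should be checked by running both setups.

Compute the background afresh for each parameter set. In an isolated cell with EN = HH = 0, solve

d(ci)/dt = d(CI)/dt = d(CN)/dt = d(ptc)/dt = d(PTC)/dt = 0.

Apply a root finder from several starting points, since integration may cycle indefinitely. Use the resulting concentrations in every column except the en columns, where EN represses ci and the five remain zero. Finally, set wg = WG = 1 and en = EN = 1 in their respective columns, leaving other species at zero.

As a check, compare steady-state levels with their half-maximal constants. Intracellular WG should exceed the autoactivation constant in wg cells but not their neighbors. Extracellular WG should suffice to activate en in its stripe, and CN to repress it elsewhere. If many sets qualify yet fail, suspect the initial state.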